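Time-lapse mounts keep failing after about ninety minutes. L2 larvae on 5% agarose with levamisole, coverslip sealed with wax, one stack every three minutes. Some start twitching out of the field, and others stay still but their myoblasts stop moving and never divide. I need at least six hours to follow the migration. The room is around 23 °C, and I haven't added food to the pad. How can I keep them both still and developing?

The arrest most likely comes from starvation and low oxygen under the seal, made worse by levamisole and light. I would add food and rely more on mechanical restraint.

1. Feed them. Take well-fed larvae straight from the plate and mount them with a little concentrated OP50. Use only a few worms and a thin smear, since bacteria also consume oxygen.

2. Let air in. Use a small pad with an air space around it, tack the coverslip down leaving gaps, and keep the slide humid.

3. Restrain them with about 0.5 µl of 0.1 µm polystyrene beads on 7 to 10% agarose. Levamisole impairs feeding, so use only enough to stop residual twitching, starting around 0.1 to 0.5 mM, in the pad as well.

4. Cut the light. Stacks every 8 to 10 minutes are enough for this migration. Keep the stage at 20 to 23 °C.

To find the culprit, compare an imaged mount, a mount kept dark and siblings on a plate. If only imaged worms stall, blame light. If both mounts stall, blame the mount. Sex myoblasts normally divide only in mid L3, so judge health by migration and gonad growth.

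Six hours on a pad is demanding. If they still arrest, use a microfluidic trap with food, or image briefly every hour and return each worm to its plate.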